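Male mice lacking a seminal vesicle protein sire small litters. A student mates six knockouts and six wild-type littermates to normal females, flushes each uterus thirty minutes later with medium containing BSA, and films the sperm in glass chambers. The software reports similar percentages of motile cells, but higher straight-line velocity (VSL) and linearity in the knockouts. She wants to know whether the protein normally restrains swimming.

The sperm were ejaculated and then filmed on bare glass, where roughly three quarters can be expected to stick by their heads even with BSA present.

**1. Why might the higher VSL be misleading?**

Tethered sperm keep beating and may be counted as motile while going nowhere. If a fraction f stays attached throughout tracking, mean VSL is about (1 − f) times the free-swimming value. Linearity, which is VSL divided by curvilinear velocity, also falls. A knockout that merely reduces stickiness would therefore look faster.

**2. Could she delete the tethered tracks or wait for release?**

Neither is enough. Deletion leaves a minority that may be unrepresentative. Many cells remain stuck after a couple of hours in capacitating medium, and those that escape tend to be hyperactivated. She needs new recordings on a nonadhesive surface.

**3. How should she obtain them?**

She should dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry them to a thin film. She then assembles them with coated faces inward and spacers of about 100 µm, rehydrates with 37°C medium and drains the excess.

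The decisive step is validation, since this coating comes from general practice. She splits a fresh ejaculated sample between coated and bare chambers and scores motile cells on video as free, intermittently attached or continuously attached. Epididymal sperm barely stick, so they cannot serve as the test. The goal is about 10% attachment or less with undiminished beating. Failing that, she looks for gaps in the film or tries poly-HEMA.

Finally, she films at one short, fixed interval after mating and collection, calculates kinematics from attachment-free tracks and reports each male's attached fraction. If the genotypes differ in that fraction, she checks whether including attached tracks changes her conclusion.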